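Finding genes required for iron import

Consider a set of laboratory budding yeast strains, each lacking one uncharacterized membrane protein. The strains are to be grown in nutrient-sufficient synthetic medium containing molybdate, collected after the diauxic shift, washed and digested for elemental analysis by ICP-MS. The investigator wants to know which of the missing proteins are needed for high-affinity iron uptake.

The natural first move is to pick the strains with the least iron. Yet in such cultures an uptake mutant can hold normal amounts of iron and copper while its molybdenum rises, sometimes twofold. Select for raised molybdenum as well as for reduced iron or copper, although this rule has not been tested against other search strategies. Mitochondrial dysfunction is the main competing explanation for a molybdenum hit. For each candidate, including those with normal iron, therefore weigh together iron-chelator sensitivity, iron-regulon induction, rescue by iron or copper, and growth on glycerol with and without those supplements.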